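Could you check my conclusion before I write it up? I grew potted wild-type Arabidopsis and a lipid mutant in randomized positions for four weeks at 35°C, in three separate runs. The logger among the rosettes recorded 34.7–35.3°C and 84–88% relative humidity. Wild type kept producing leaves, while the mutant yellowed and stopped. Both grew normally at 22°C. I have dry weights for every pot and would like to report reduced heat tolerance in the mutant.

A hasty conclusion can blame temperature for damage caused by dry air when potted Arabidopsis spends weeks above about 32°C at ordinary chamber humidity. Your logger, however, stayed above the 80% working minimum, and wild type kept growing alongside the mutant, so that concern does not apply. Proceed with the standard analysis. Test the genotype-by-temperature interaction on log dry weight, accounting for run. If it supports what you saw, report reduced tolerance of prolonged growth at 35°C, giving the effect size and your recorded humidity.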